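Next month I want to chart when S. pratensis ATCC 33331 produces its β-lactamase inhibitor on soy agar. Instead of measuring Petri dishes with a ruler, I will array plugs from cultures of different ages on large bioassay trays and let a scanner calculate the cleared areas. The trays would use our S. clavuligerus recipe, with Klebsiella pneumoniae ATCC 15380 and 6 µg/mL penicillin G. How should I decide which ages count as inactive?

Clearing appears where inhibitor and penicillin together stop the lawn, so the scanner's numbers depend on both. S. pratensis gives zones mainly at 60 µg/mL, and our recipe could flatten my whole curve while S. clavuligerus still looks fine. I'll array each culture across matched trays at 0, 6 and 60 µg/mL, requiring uniform growth at 60 and no zones from sterile plugs. The drug-free tray will expose direct antibacterial activity. I'll plot the doses separately and mark an age "not detected on soy agar" only when all three are blank.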